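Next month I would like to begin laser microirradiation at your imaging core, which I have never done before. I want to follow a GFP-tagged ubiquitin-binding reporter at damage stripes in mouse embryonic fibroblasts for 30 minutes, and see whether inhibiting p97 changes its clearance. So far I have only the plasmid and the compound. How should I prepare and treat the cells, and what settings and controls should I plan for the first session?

Use the first session to establish reliable stripes, and plan to add the inhibitor after they form. Even an hour of p97 inhibition beforehand can suppress damage-induced ubiquitylation, probably by depleting free ubiquitin, which could weaken recruitment and confound clearance measurements. This varies between systems, so check that stripes reach at least the DMSO intensity with whichever timing you use.

Test transfection now, preferably by electroporation, as MEFs lipofect poorly. Plate transfected cells on #1.5 glass-bottom dishes to reach 60 to 70% confluence, and sensitise with 10 µM BrdU for 24 hours. Image dim cells in phenol red-free medium at 37 °C with CO2.

Ask the core for a prewarmed 63x objective, focus lock and the 405 nm laser. Doses vary between instruments, so try 10, 25, 50 and 100% power at fixed scan settings, choosing the lowest that recruits reliably. Take three baseline frames, then one every 30 seconds. Follow some cells for two hours, since ubiquitin signals often outlast 30 minutes.

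Once stripes are clear, usually by 5 to 10 minutes, add inhibitor in warm medium at a fixed time. Typical final concentrations are 2 to 5 µM CB-5083 or 5 to 10 µM NMS-873. If addition disturbs focus, dose just before irradiation.

Include matched DMSO, GFP alone or a binding-deficient reporter, unirradiated cells, and γH2AX staining to confirm damage. Measure background-subtracted stripe intensity relative to the nucleus, eventually collecting 15 to 20 cells per condition on each of three days.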